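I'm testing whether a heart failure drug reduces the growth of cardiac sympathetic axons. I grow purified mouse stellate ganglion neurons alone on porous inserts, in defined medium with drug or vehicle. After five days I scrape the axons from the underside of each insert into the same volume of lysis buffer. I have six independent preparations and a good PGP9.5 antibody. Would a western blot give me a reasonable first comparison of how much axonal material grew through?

Most people would blot equal lysate volumes for PGP9.5, and here that is right. The approach fails in ventricular homogenates, even healthy ones, because cardiomyocytes make most of the protein. Your neurons grow alone, so there is no muscle to contribute to the band.

Load the same fraction of each harvest, since equalizing protein would hide differences in yield. Stay within the linear range, divide drug by vehicle within each preparation, and summarize the six ratios. As with any marker, check a few stained inserts to distinguish less growth from lower expression.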